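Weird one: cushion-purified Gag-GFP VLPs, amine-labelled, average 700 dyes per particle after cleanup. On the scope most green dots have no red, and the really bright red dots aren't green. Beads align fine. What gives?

Most of your dye is probably on extracellular vesicles, which cushions also pellet, along with protein aggregates. At least in HEK293 preps, vesicles can label far better than Gag VLPs, possibly because they offer more surface protein, so 700 may say little about your VLPs.

- To confirm, estimate the vesicle fraction by NTA (1 − GFP-positive/total). Label vesicles from mock-transfected cells, matching culture history, vesicle concentration and reaction conditions. If their dyes per particle times that fraction approaches 700, vesicles alone could explain your signal.
- Run the labelled prep on an iodixanol gradient and read both colours. If they separate, purify that way before labelling, followed by SEC into amine-free buffer.
- Dye aggregates could also survive cleanup. Process a dye-only blank, and if it shows red dots, switch to fresh, sulfonated dye.
- Bright dots may be hiding modest VLP labelling. Increase the red exposure and measure at green positions against unlabelled VLPs.

If clean VLPs remain dim, titrate up fresh dye at pH 8.3, judging success by the fraction of green dots that are red. That may stay low even as the average rises. If so, try genetic display, or use the vesicles if any carrier will do.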